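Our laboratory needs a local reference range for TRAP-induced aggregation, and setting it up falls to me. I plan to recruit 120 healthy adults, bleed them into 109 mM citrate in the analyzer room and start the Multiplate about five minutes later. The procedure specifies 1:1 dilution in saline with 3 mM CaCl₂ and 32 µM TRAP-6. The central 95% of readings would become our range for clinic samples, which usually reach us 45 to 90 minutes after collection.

My donors' blood would be much fresher than the samples the range must serve. In calcium diluent, TRAP aggregation at five minutes sits about 30% below its half-hour value. I would set the limits too low and might pass weak clinic responses as normal. Recruiting more donors would not remove that bias.

It is tempting to assume that calcium always helps citrated blood. In fact, it is about 20 units behind plain saline at five minutes and about 20 ahead from 30 minutes on. A five-minute service would therefore call for plain 154 mM NaCl and a separate range, with no assurance that diagnoses would improve. Whether patients with platelet disorders show the same reversal remains to be seen.

Hirudin with saline would give the highest responses, but those values would not apply to the clinic's citrate tubes.

I will time every draw, hold each tube for an hour and test with the calcium diluent. The range will state that it applies to citrated blood tested at 30 to 120 minutes.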